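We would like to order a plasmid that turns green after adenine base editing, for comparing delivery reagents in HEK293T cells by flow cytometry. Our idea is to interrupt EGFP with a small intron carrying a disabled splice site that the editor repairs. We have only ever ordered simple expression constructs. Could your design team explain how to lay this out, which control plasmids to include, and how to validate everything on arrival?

I would disable the splice donor by changing the intron's first two bases from GT to AC. With consensus flanks, a single change such as AT can leave many cells green, so a dark reporter needs two hits. The adenine editor converts AC to GC, which is a working donor. The acceptor is less convenient because its essential A invites bystander editing.

Start with a CMV-driven EGFP plasmid carrying a separate mCherry cassette to mark transfected cells, and lay it out as follows:

- Insert a well-characterized intron of about 100 to 150 bases near the middle of EGFP. Keep consensus flanks (G as the last exon base, AAGT at intron positions 3 to 6) so the edited donor splices.
- Make sure intron retention introduces an in-frame stop, and check the mutant with a splice predictor for nearby cryptic donors.
- Place the target A at protospacer position 5 to 7, counting from the end farthest from the PAM. You can build the PAM into the intron, beyond the donor consensus.
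- Check whether editing neighboring adenines would weaken splicing or change EGFP, especially with ABE8e's wider window.

Alongside the reporter, order otherwise identical plasmids with the intact GT and edited GC donors, your editor, a nickase-only control, targeting and nontargeting guides, and single-color plasmids for compensation. Donor tolerance may vary with context, so a second AC and GC pair at a different insertion site is cheap insurance.

On arrival, get whole-plasmid sequencing and prepare endotoxin-free DNA. Transfect 24-well cultures at about 70% confluence in triplicate, starting with 300 ng editor, 100 ng guide and 100 ng reporter. Include untransfected, reporter-only, nontargeting, nickase-plus-guide, GT and GC wells, equalizing DNA with empty vector.

At 48 to 72 hours, gate on live, single, mCherry-positive cells and record both percent green and median intensity. The GT and GC controls should be bright, the reporter negatives nearly dark, and the targeting guide clearly above them. Divide its percent green by that of the GC control, which represents complete editing. Confirm the edit by amplicon sequencing. If the negatives glow, reduce the reporter dose, then fall back on EGFP with an editable premature stop codon.

For the reagent comparison itself, consider a single-copy stable reporter line, so the signal reflects only editor and guide delivery. Use a knock-in or low-copy transposon, since introns can be spliced out during lentiviral packaging.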